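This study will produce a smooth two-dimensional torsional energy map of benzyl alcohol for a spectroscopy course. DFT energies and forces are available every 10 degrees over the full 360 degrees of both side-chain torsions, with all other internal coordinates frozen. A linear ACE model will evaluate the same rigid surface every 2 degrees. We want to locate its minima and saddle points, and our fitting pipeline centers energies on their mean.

We will retain mean-centering. It becomes hazardous when a body-ordered potential must predict unsampled geometries, because it places separated atoms at the molecule's energy and can let an unseen barrier collapse into a well. Such work calls for one-body terms fixed at isolated-atom energies. Here the grid spans both rotations, barrier tops included, and nothing else moves. Every requested point is surrounded by nearby reference points, so the task is pure interpolation.

We will withhold a tenth of the grid for tuning and another tenth for testing. After subtracting the training mean, we will fit energies and forces by regularized least squares and select the penalty with the lowest tuning error. Test residuals will be inspected separately near minima and barrier tops.

The final model will be refitted to the whole grid, and its stationary points will be checked with DFT single-point calculations. Energies will be reported relative to the lowest minimum, and the map will be labeled as applying to this frozen geometry.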